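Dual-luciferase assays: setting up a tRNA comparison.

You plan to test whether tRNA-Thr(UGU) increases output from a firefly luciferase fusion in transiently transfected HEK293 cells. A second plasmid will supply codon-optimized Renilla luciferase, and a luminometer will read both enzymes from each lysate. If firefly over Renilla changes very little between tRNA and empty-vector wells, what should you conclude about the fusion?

Routine practice divides firefly by Renilla, which assumes that the tRNA leaves Renilla unchanged. Codon optimization cannot ensure this. In transiently transfected HEK293 cells, tRNA-Thr(UGU) raises codon-optimized GFP that is almost free of its matching codon. The effect is not established for Renilla, but any such rise would reduce the apparent firefly response.

**Recalculate.** Measure total protein in each lysate. Express each luciferase per total protein, then relative to its own empty-vector value, and present both outcomes. Average separate transfections, because protein content does not track plasmid delivery.

**Test the control.** Transfect Renilla without the firefly fusion, adding either the top tRNA dose or an equal mass of empty vector. Compare Renilla per total protein in independent replicates. A repeatable shift means you cannot treat it as neutral.

**Choose the readout.** Return to the ratio once Renilla proves steady against both the tRNA and the fusion. In the meantime, judge the fusion by firefly activity per total protein.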